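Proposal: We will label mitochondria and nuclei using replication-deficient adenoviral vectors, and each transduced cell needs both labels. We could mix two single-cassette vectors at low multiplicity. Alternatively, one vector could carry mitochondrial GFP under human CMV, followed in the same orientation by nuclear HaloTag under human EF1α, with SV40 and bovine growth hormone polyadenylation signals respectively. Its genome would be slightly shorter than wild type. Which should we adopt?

Review: Packaging capacity is no obstacle, since the larger design stays below wild-type length. Cassettes in series do invite another question, because sequences repeated along a replicating genome can recombine and eject what lies between them. Human and simian CMV can do this at only about 61% identity, probably through short conserved segments, leaving almost none of the upstream gene after three passages.

That route requires related sequence on both sides of the gene, and this design supplies none. CMV is a viral promoter and EF1α an unrelated cellular one, and the two labels and their polyadenylation signals also have separate origins. Splitting the cassettes would therefore solve no problem, while at low multiplicity it would leave many cells with just one label. Adopt the single vector, and prepare it in the ordinary way.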